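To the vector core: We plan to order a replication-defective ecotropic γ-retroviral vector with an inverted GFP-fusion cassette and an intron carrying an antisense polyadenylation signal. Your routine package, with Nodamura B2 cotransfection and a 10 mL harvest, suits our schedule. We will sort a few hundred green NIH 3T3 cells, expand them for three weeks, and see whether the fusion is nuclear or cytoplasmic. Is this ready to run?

Reply: Your order combines a design that prevents a problem with an additive that relieves it, and a redundant additive can still carry a price. The intron heads off double-stranded RNA, so B2 has little to rescue and can reduce titer, perhaps by interfering with packaging. Where yield matters, we omit it for such constructs.

For that loss to affect your conclusion, however, the answer would have to depend on how many particles we make. You need only a few hundred founder cells, a tiny demand on a 10 mL harvest even at a much reduced titer. B2 is encoded on a separate producer plasmid, and the number of particles won't determine where the fusion sits weeks later. Submit the order as written, and we will use the routine mix.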